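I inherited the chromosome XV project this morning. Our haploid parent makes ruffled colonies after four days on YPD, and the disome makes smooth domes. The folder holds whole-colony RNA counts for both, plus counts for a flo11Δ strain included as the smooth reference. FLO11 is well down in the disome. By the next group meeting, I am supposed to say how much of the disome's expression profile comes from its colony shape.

Both smooth strains are short of Flo11, so their overlap cannot isolate shape. Removing FLO11 disturbs many genes, including its regulators TEC1 and MGA1, whereas flattening a colony may disturb hardly any. I need smoothness with FLO11 still on. I'll build two cis3Δ isolates and sequence everything together, verifying their shape and FLO11 levels because this control may not transfer between backgrounds. The quietest equally smooth mutant, measured against the parent, will be my estimate for shape. Disome changes that recur only in flo11Δ I'll describe as consistent with reduced Flo11.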